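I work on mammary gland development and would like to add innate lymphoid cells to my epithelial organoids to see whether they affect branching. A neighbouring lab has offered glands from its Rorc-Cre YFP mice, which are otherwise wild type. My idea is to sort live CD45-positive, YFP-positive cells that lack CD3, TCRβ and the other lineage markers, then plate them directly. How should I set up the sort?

Give CD5 its own channel and collect only the CD5-negative cells from your gate. αβ T cells also carry YFP, and some lower CD3 and TCRβ enough to slip through while remaining CD5-high. In other organs they can form half the gate or more, so a branching effect could really be theirs. Position the cutoff with a fluorescence-minus-one control and the gland's own T cells. This exclusion is not established for mammary tissue, so compare Trac and Trdc transcripts in both fractions against T cell and non-T-cell controls before calling your cells ILCs.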